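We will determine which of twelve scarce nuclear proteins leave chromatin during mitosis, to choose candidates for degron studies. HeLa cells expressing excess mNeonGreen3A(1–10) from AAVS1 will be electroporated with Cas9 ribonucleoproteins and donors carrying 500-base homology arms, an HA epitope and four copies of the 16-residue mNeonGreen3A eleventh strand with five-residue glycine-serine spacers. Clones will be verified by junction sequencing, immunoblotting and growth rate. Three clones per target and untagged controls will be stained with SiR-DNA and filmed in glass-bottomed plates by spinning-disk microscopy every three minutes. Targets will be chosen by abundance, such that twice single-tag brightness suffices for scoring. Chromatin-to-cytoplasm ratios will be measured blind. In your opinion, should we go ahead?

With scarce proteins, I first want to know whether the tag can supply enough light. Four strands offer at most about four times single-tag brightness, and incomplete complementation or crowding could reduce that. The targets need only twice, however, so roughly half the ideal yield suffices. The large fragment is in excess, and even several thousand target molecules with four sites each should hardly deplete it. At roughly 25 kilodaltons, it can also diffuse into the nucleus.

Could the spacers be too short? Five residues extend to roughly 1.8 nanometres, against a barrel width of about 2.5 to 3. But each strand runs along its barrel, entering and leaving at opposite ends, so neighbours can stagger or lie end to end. So there is probably room for four barrels. But what do the strands do before a large fragment arrives? Each is a piece of β-sheet with hydrophobic residues and no barrel to bury them in. Tethered five residues apart, they meet each other at a far higher local concentration than any expressed partner can reach. If they stick together, they could be unavailable however much large fragment is present, and a bright single tag would give no warning. Split superfolder GFP tolerates repetition, but its strand has a different sequence. The mNeonGreen strand ends in Asp-Met-Met, so every repeat brings two adjacent methionines that could join such a cluster.

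I cannot calculate the loss, but four copies might be little brighter than one. Targets that need twice single-tag signal would then be unscorable, in thirty-six clones that had passed sequencing, blots and growth checks.

I would hold the donors and settle the array first. In the AAVS1 line, compare a single native tag, the native four-copy array, and four-copy arrays with each tail trimmed and replaced by one or two aspartates to encourage repulsion. Fuse each to H2B and normalize to a reference fluorophore from the same transcript. Since edits could also weaken complementation, make the knock-ins only with an array that clearly exceeds twice the native single tag.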